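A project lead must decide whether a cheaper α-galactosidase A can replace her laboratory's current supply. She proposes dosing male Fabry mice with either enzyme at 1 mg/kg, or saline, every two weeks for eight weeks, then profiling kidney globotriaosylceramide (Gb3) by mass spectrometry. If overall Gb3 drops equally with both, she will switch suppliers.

Equal drops would not justify the switch. This treatment lowers non-hydroxylated kidney Gb3 but leaves the mono- and di-hydroxylated classes essentially intact, and even enzymes that perform differently elsewhere can both leave about half the total. She should calculate all three class sums per mouse as percentages of saline controls. If the hydroxylated classes are sizeable and unchanged, the non-hydroxylated sum is the first comparison to try, next to the total, though it is not proven to distinguish products better. She should hold the purchasing decision until she has that breakdown.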